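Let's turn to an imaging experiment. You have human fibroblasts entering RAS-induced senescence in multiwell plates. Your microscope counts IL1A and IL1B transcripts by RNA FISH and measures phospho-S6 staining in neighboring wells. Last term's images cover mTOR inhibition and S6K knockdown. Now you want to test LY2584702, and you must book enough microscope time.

Your first instinct is probably to size the experiment from last term's effects, then check that the drug turns phospho-S6 dark. It should go dark. But expect most of the RNA spots to stay. Knock down either kinase instead, and you get fewer cytokine transcripts with phospho-S6 still bright. So the stain tells you that the drug is active, and cannot tell you how far the cytokines will fall.

Plan for something slight, say 20%. That's a judgment from one compound in one model, so pilot it. Divide each induction between vehicle and drug, take log2 of the mean spots per cell, and find the standard deviation s of the paired differences. Your target is 0.32 log2 units, and you need about 9.5(s/0.32)² + 3 inductions for 80% power at two-sided α = 0.025 per gene. At s = 0.4, that's eighteen, against five for a halving. Imaging more cells won't substitute for those inductions. Keep Torin1 and double-knockdown wells, too, to show that your assay can see a fall.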